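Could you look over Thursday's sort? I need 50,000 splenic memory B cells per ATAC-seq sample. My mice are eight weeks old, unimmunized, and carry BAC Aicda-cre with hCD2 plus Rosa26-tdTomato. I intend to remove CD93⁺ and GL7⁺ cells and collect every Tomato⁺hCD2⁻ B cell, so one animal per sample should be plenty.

Most of those cells could be naive. Cre can fire during B-cell development, and Tomato stays on after CD93 disappears. This varies between labs, so test it before Thursday. In each mouse, divide the percentage labeled among T2 transitional cells by that among mature non-germinal-center cells. Assuming steady labeling and equal survival, a result approaching one means development explains most of your gate. Collect only the labeled cells that are also IgM⁻IgD⁻ and ideally IgG⁺ or IgA⁺. Accept losing unswitched memory, and combine animals to reach 50,000.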